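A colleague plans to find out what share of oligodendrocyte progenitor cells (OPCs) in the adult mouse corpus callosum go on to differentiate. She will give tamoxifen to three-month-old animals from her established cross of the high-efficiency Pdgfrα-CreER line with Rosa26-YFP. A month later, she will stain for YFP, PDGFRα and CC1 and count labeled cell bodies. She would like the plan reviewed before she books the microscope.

The thing to check is the pairing of driver and reporter. Combined with Tau-mGFP, this driver labels adult cortex and corpus callosum so widely that individual cells cannot be identified, for reasons that are unknown. Tracing with that reporter calls for the separate, less efficient Pdgfrα-CreERT2 line.

Her established cross uses Rosa26-YFP, however, with which the efficient driver is reported to be OPC-specific, and it suits her cell body counts. Changing drivers would cost breeding time and label fewer progenitors. She should go ahead as planned.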